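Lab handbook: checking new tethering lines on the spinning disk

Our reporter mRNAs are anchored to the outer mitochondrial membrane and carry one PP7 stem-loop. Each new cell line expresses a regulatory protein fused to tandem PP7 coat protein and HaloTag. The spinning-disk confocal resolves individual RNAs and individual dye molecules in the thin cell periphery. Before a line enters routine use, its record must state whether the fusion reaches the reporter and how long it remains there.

1. Expect repeated visits lasting seconds, because PP7 exchanges quickly in cells despite nanomolar affinity.
2. Score tethering as at least one 8 s colocalisation within 5 min, using 100 nM ligand and 2 s frames. Demanding continuous signal rejects working reporters.
3. Measure each fusion's dwell separately, using 1 nM ligand, frames about 0.3 s apart, minimal gap bridging and no 8 s cutoff. Slow frames miss visits or merge successive molecules.
4. Read signal loss on visible RNA as unbinding once dwell proves insensitive to laser power and shorter on a weakened loop. These checks guard against mistaking bleaching for departure.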